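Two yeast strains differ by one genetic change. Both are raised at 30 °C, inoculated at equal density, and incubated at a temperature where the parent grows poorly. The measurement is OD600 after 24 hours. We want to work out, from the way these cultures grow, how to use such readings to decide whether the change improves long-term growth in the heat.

The usual approach compares that first hot culture, but its starting cells were built at 30 °C, and a benefit can go undetected for a day or two.

Suppose inherited enzymes and lipids initially support both strains. This explanation is plausible but untested. Each division halves the inheritance, leaving roughly 1/2^n per cell after n doublings, where n is approximately log2(final OD/starting OD). Growth from 0.1 to 0.8 would therefore leave an eighth. Ignoring the first few hours removes little, and waiting at saturation barely increases n. Only renewed growth keeps diluting the old material.

It follows that both strains need repeated transfers in the heat. Restart five independent lineages per strain at OD600 0.1 every 24 hours, using transfer volume = 0.1 × final volume / measured OD600. Allow about seven passages.

The argument cannot predict when inheritance stops mattering, so plot the 24-hour densities and extend the series until both strains stabilise. Since each passage descends from the previous one, reduce each lineage to its mean over a prespecified late window, then apply a two-sided Welch's t-test.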